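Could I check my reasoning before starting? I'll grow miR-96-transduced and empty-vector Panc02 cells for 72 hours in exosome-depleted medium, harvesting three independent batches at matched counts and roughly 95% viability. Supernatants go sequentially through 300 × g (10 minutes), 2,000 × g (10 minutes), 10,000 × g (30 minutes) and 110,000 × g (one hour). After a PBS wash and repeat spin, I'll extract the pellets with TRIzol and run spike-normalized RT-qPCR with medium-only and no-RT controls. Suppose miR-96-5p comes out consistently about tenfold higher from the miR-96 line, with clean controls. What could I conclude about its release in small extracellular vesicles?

Consider what a miR-96 molecule goes through. It is made in a cell that grows increasingly crowded over three days in depleted medium. If that cell dies, the miRNA can leave in fragments, which would also carry more miR-96 in the overexpressing line. At 95% viability, however, few cells take that route, and your three clearing spins remove cells, apoptotic bodies and most large debris. Some fine fragments will remain, but to explain the whole increase they would have to carry about 90% of the miR-96 in that line's pellet while its vesicles gained none. That is unlikely.

A molecule leaving inside a vesicle is shielded from RNases during its hours in the medium, the spins and the wash, until TRIzol dissolves the membrane and inactivates the enzymes. It should reach your assay intact. One released on Argonaute can also survive, but that small complex sediments poorly in an hour, and the wash depletes it further. Aggregated or surface-bound material can still come along, which limits how firmly you can say the RNA is inside vesicles.

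You could conclude that the transduced line releases about tenfold more miR-96-5p into the small-EV-enriched fraction from the same number of cells, most likely in association with vesicles. This would not establish selective sorting or tenfold more per vesicle, which need cellular miR-96 measurements and particle counts. To claim enclosure, show that the signal survives proteinase K followed by RNase, but disappears when detergent is included.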